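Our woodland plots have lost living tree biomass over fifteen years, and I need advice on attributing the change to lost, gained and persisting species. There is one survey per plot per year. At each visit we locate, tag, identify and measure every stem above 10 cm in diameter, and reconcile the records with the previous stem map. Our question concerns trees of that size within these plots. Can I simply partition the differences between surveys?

Yes, partition the surveys directly. A within-survey noise baseline is needed when a sample catches only some individuals, so that species vanish and appear by chance. You account for every qualifying stem, and halving your records would only manufacture absences.

For each plot, loss is minus the earlier biomass of species no longer recorded, and gain is the later biomass of newly recorded species. The remaining change belongs to persisting species. Summarize these across plots, noting that gains and losses refer to trees above your diameter threshold.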